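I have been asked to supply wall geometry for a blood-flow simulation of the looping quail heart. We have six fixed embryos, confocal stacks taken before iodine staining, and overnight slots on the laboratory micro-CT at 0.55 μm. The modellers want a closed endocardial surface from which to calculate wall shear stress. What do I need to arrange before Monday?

At a given flow rate, shear in a tube varies roughly with the inverse cube of radius, so a slightly buckled lining matters. That lining is one cell thick and will spend hours beside a warm source. My instinct is to clamp, wait and realign, but heat keeps arriving after the wait, and realignment cannot restore deformed tissue.

So reflective Mylar comes first on my shopping list. I will set each embryo in just-melted cocoa butter in a 4 mm straw and wind a few layers around it, taped outside the field. That should reflect radiant heat at little cost in X-rays. After checking rotation clearance and equilibrating, I will compare same-angle projections several minutes apart. Movement means trying more film or more distance.

The benefit is poorly quantified, so one spare gets scanned wrapped, then unwrapped.

For meshing, I will try thresholding first, since cocoa butter looks even at this scale despite its crystals. Before handing anything over, I need histology to confirm the layer and the confocal stacks to check for preparation shrinkage.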